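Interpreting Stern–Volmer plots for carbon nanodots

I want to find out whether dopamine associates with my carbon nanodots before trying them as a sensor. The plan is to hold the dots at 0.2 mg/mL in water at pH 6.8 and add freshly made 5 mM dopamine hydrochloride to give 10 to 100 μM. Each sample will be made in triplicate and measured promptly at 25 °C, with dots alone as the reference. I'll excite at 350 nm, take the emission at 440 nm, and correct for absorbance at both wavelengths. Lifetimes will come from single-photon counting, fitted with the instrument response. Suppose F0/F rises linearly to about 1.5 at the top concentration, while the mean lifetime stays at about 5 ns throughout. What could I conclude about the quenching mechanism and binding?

Your numbers give a Stern–Volmer slope of about 5 × 10³ M⁻¹. With a 5 ns lifetime, collisional quenching would need a rate constant near 10¹² M⁻¹ s⁻¹, roughly a hundred times the diffusion limit. It would also shorten the lifetime to about 3.3 ns, which you would easily see. You have corrected for inner filtering, and dilution by the stock is at most 2%, against a 33% loss of signal.

One possible complication is emission from dopamine or its oxidation products. Dopamine itself absorbs near 280 nm and emits near 320 nm, so your excitation essentially misses it. Some oxidation products emit in the blue, but little should accumulate in fresh samples measured promptly at pH 6.8. Added emission would also reduce the apparent quenching. To conceal a lifetime drop, it would have to be substantial and compensate at every concentration, which is implausible.

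Oxidation at the dot surface could also produce a quinone that does the quenching. This cannot be strictly excluded, but if accumulating products dominated, you would expect the intensity to drift after mixing and a new absorption band to grow. Your preparation limits this, and your absorbance spectra provide a check. Even then, an unchanged lifetime would point to a quencher already at the surface before excitation.

You could reasonably conclude that quenching is predominantly static, consistent with dopamine forming a ground-state complex with the dots. Bound emitters are effectively dark, while the remainder keep their 5 ns lifetime. Report an apparent association constant of about 5 × 10³ M⁻¹, corresponding to an apparent dissociation constant near 200 μM. It is apparent because it assumes independent sites, complete quenching on binding and free dopamine close to the total added. The data do not establish stoichiometry or binding chemistry, but they justify proceeding to sensor trials.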